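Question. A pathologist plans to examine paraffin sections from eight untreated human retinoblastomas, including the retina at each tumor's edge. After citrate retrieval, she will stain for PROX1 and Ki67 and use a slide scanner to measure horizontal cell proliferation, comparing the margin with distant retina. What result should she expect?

Model answer. Identity here rests on a marker characterized in healthy tissue. Populations omitted from that characterization may share it, just as two genes used to remove mouse brain microglia also bring about the loss of certain lung macrophages.

The omitted population here is the tumor's proliferating cone precursors. They stain for PROX1 in RB1-null organoids, suggesting neuronal expansion where single-cell profiles show decline. Patient transcripts point the same way, so she will probably see extra double-positive cells at the margin, which need not be neurons.

To find out, she should add a cone marker such as RXRγ to the same section, verifying that it spares normal horizontal cells. Neither a serial section nor another horizontal marker would settle identity. She should report the fraction of PROX1-positive cells that are cone-positive, score Ki67 separately in the remainder, and check those cycling for the progenitor marker VSX2.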